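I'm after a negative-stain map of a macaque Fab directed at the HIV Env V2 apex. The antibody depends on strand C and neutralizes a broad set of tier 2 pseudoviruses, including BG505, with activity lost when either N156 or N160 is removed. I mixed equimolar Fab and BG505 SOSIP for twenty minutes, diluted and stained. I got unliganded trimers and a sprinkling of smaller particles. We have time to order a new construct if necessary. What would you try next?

Keep your present trimer and work on occupancy.

A different construct helps when a V2 antibody needs the occluded-open state, in which protomers rotate apart and uncover its epitope. Such antibodies typically neutralize tier 2 viruses poorly and improve when N156 is lost, so an N156Q trimer can reveal their complexes. Yours neutralizes tier 2 broadly and requires N156. It behaves like a canonical apex antibody that favors closed Env, and deleting the glycan would take away something it needs. More likely, your complex formed incompletely or came apart on dilution.

1. Check the antigen. Image the SOSIP alone and test PGT145 binding to confirm a well-formed apex. This also shows whether the small particles were there before Fab was added. Others may simply be free Fab.
2. Measure binding of the actual Fab preparation to this trimer batch, for example by biolayer interferometry. Include the IgG. If only IgG binds, suspect weak monovalent affinity or damage during digestion.
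3. Increase the Fab excess and the incubation time. A reasonable start is 10 µg trimer and 36 µg Fab in 100 µL, left overnight at 22°C.
4. Dilute immediately before staining. If the Fab dissociates quickly, fix for five minutes in 0.08% glutaraldehyde in an amine-free buffer, quench with Tris, and adjust the concentration for the grid.
5. Collect enough particles to get good side views, and classify them without imposing threefold symmetry. Canonical apex antibodies often bind with one Fab per trimer near the central axis, which is easy to miss from above.
6. Reconstruct the bound classes in C1 and fit a closed trimer model to assign the approach angle.

If occupancy stays low, move to a closed, stabilized trimer from another strain that the antibody neutralizes potently, keeping both apex glycans.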